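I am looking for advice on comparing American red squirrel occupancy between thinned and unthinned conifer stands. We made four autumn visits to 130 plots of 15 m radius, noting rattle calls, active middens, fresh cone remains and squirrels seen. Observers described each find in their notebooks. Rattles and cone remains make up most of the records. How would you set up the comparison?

Your 15 m radius stands out, because a rattle carries much farther than that. Hearing a live squirrel does not put it inside the plot, and middens outlast their owners. Accepting every record would tend to raise occupancy and could hide a thinning effect, even with signs modelled separately.

Use the notebooks to grade each observation by fixed criteria. A confident sighting inside is unambiguous, as might be a midden with newly cached green cones. Other apparently active middens, cone remains and rattles are ambiguous. Score old material and calls not clearly inside as zero.

Keep binary visit histories by sign and fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s) by MCMC. Here z is the plot's occupancy state, whose probability depends on thinning, and each sign has its own true rate p and false rate f. Set f to zero for unambiguous observations, so that confirmed plots separate the rates.

Check each sign's predictive fit, since the model assumes independence given occupancy. The green-cone criterion is only my suggestion, so see whether the thinning effect survives its removal.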